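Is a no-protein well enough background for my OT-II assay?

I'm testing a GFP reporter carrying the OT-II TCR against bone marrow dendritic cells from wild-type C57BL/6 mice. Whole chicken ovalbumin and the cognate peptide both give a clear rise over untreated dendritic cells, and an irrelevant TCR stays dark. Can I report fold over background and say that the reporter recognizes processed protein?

Best answer: Yes. That ratio can mislead when dendritic cells express the target themselves, as with ubiquitous autoantigens, because their own copy may trigger the reporter in untreated wells. You would then test unloaded cells with MHC blockade versus isotype and try quieter presenters, such as monocytes.

Your mice are wild-type, so their cells make no ovalbumin and untreated really means antigen-free. Divide percent GFP-positive with protein by percent GFP-positive without it, check that the rise exceeds replicate variation, and report it alongside the raw percentages.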